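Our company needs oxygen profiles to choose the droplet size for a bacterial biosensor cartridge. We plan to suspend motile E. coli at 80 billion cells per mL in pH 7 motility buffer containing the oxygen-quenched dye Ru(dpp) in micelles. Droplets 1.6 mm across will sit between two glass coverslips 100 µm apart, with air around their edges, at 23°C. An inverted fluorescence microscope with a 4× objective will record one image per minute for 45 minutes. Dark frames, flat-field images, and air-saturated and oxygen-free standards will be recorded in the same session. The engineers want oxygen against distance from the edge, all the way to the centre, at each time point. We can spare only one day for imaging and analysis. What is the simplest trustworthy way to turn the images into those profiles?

My first thought is to subtract the dark frame, flat-field, and apply Stern–Volmer using the two standards. That works if only oxygen changes the brightness, so I need to consider what else could.

The coverslips fix the path length except at the meniscus and block oxygen from above and below. Flat-fielding handles uneven illumination, and one brief, shuttered exposure per minute should cause little bleaching.

The bacteria are harder to dismiss. At 80 billion per mL, they scatter both excitation and emission appreciably. They also consume oxygen and swim along the resulting gradient, so they may gather into a moving band. Its optical effect could masquerade as an oxygen feature, and neither a uniform standard nor the first frame would correct it. Evaporation could also concentrate the dye over time.

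Could I use nonmotile cells? That would change the distribution of consumption the engineers need. Lifetime imaging would avoid most brightness artefacts, but I would not set it up in one day. An oxygen-insensitive dye in the same micelles would experience approximately the same disturbances, at the cost of one extra channel.

I would therefore add a spectrally separable reference dye and record both channels each minute. After dark and flat-field correction, I would calculate R, the ruthenium signal divided by the reference. Oxygen as a fraction of air saturation is then (R₀/R − 1)/(R₀/Rair − 1), using the oxygen-free and air standards. I would average in rings measured inward from each frame's edge, excluding the meniscus.

I expect an oxygenated rim and probably a depleted centre within minutes. I am fairly confident of that shape, but less sure of absolute values, because scattering and dye binding to cells may differ between channels. My one precaution is to confirm that morning that oxygen-free samples give the same ratio with no cells, the working density and a severalfold higher density.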